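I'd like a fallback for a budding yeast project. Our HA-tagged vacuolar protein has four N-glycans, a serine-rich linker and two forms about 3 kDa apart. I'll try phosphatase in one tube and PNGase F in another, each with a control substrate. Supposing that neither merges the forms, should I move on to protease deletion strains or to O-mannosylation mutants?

Both choices rest on eliminating explanations one at a time, which works only if each test is unaffected by the thing left in place. When two modifications share a molecule, one may shelter the other or make its removal invisible.

Your phosphatase would only ever have encountered protein carrying four sugar chains, so you could spend weeks on strains after wrongly crossing off phosphate. I can only suspect this in yeast, as the evidence comes from a single overexpressed Golgi protein.

Try the enzymes in succession first. Bands that neither merges alone can merge after both, and responsive control substrates don't exclude that. Denature, quench the SDS with nonionic detergent, deglycosylate, then add phosphatase and its cofactors, keeping protease inhibitors throughout. Run this beside identically handled mock and single digests. Collapse without loss of signal would point to phosphorylation. If the pair survives complete double digestion, turn to your strains, though resistant phosphate remains possible.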